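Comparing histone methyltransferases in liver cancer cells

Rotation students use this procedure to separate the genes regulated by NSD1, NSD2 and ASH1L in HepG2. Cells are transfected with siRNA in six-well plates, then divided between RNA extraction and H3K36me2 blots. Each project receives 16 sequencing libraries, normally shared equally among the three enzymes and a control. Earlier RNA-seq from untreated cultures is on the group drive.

Verify that your own cells express each enzyme before giving it libraries. HepG2 has roughly a hundredth as much NSD1 mRNA as TBP mRNA, or less, so an equal split will probably spend four libraries on siRNA side effects and noise.

1. Consult two independent control datasets, since one may be atypical. Calculate 1,000,000 × gene value / protein-coding total, compare with TBP and flag values below 1. Avoid percentiles, which flatter nearly silent genes.

2. Test your culture by RT-qPCR and western blot, because low RNA does not prove protein is absent. Include an expressing line and a reaction lacking reverse transcriptase to expose assay failure and background. Published phenotypes earn no exemption, as stocks can differ.

3. Remove undetectable targets, but retain any whose correctly sized band disappears with siRNA. Spend freed libraries on independent siRNAs, which help distinguish real targets.

4. Confirm depletion and blot H3K36me2 against total H3 before submission, so that failed transfections are caught cheaply.

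5. Move NSD1 questions to an expressing line, because removing an absent enzyme cannot test its function.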